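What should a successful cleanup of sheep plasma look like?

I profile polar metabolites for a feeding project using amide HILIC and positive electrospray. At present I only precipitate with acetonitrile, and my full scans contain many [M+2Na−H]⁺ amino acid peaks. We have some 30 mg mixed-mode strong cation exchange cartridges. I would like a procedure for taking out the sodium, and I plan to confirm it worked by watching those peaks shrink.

A successful cleanup can make many of those peaks bigger. Roughly, adduct area ∝ recovery × ionization efficiency × adduct fraction. Sodium elutes as a broad band that strongly suppresses ionization. Removing over 90% can restore efficiency while leaving enough to form adducts.

First locate sodium by its formate cluster at m/z 226.95, and use that signal to judge removal. Expect [M+2Na−H]⁺ areas to rise for polar amino acids eluting after sodium and to fall for the earliest, least polar ones, such as phenylalanine, leucine and tryptophan. Valine may not change. Evidence is thin, the explanation is unproven, and polarity is hard to separate from retention, so check it yourself:

1. Precipitate 100 µL of plasma with 300 µL of cold acetonitrile.
2. Load the supernatant on a conditioned cartridge and keep the flow-through.
3. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which releases the sodium.
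4. Pool all three fractions, dry them and reconstitute in 100 µL of 90% acetonitrile.
5. Compare absolute areas with matched, precipitated-only extracts, keeping protonated ions and adducts separate.
6. Infuse labelled analytes after the column while injecting each extract type and a solvent blank. For each ion, plot 100 × (extract signal / blank signal) − 100 against time. Negative values mean suppression. Compare the extracts at each analyte's retention time to see whether restored ionization or reduced sodium supply dominates.
7. Spike eight levels and require at least five within ±15% of nominal, since adduct responses can saturate.

Run an extraction blank too, because cartridge plasticizers may suppress early peaks. You may lose nearly all your choline and thiamine, and some arginine. In samples with a narrower sodium band, such as cell extracts, analytes outside the band may do better without cleanup.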